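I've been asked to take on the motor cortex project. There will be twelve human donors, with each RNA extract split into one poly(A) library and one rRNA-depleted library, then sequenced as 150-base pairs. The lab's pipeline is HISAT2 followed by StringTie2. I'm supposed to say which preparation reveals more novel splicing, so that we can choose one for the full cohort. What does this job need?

Simply counting new junctions would tilt the answer toward depletion. HISAT2 and STAR both call false introns between similar repeats sitting near each other, and in cortex the suspect share of spliced alignments is five- to eightfold higher with depletion than with poly(A) selection.

Could I rely on motifs, or on agreement among donors? No, the false ones can have both, and even an annotation entry doesn't clear them. I need to look at their flanks.

So I'll run EASTR on all 24 alignments before assembling. It compares the 100-base windows around each junction's two ends, counts genomic copies of the similar sequence, and discards alignments at suspect junctions. I should end up with roughly 5–20% fewer unannotated introns. I'll keep the flagged list in case a real event is in it, and still apply our overhang and support cutoffs.

My report will show each preparation's flagged fraction beside its distinct junctions, recounted after filtering at matched depth. If depletion still leads, I'll recommend it for discovery. If its lead vanishes, I won't credit it with revealing more splicing.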